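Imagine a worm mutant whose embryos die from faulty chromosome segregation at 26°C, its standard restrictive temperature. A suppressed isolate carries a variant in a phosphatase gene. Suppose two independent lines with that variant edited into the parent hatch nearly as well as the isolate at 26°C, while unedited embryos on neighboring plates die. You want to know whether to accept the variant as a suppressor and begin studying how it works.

**What would most people try first?**
They would compare edited and parental hatching at 26°C, dividing larvae by eggs laid. Here that comparison is sufficient.

**When can it mislead?**
It can mislead when rescue looks weak or absent, because a real suppressor can seem almost inactive after being recreated. Such a result calls for a slightly cooler comparison with the parent, and reversion in the isolate before rejection.

**Does that apply here?**
No. Both edited lines already rescue clearly at the standard temperature. Skip the cooler assay, accept the suppressor and study its mechanism.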